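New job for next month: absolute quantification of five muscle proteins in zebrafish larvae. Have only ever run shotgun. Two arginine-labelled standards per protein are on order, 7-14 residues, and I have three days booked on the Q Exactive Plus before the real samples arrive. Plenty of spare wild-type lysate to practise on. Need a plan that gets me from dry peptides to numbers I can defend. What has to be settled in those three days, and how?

You need to settle each peptide's charge state, collision energy, retention time, clean fragments and quantifiable range.

Beforehand, confirm that the standards are quantified by amino acid analysis and unique among zebrafish paralogues. Dissolve as the supplier advises, typically to 10 pmol/µL in 20% acetonitrile, and freeze in low-bind aliquots. Set up Skyline and prepare 4, 8 and 18 hour digests, plus five independent replicates, adding standards before trypsin.

On day one, run 50 fmol of standards by unscheduled PRM on a 30 minute gradient at 17,500 resolution. Choose charge states, then raise direct collision energy (CE, rather than NCE) from the minimum of 10 to about 30 in steps of two. Short 2+ peptides near m/z 400 to 460 fragment easily and usually do best at 10 to 12, about half what the shotgun NCE 27 delivers. If signal only falls, use 10. Keep three to five y ions each that are clean in lysate.

On day two, schedule light and heavy in three-minute windows, starting at 35,000, 110 ms, AGC 2e5 and 1.6 m/z isolation. Aim for ten points per peak. Run triplicate heavy curves, roughly 0.05 to 500 fmol in 500 ng digest, with blanks and a heavy-only check for light contamination. Require CV and bias within 20% at the LOQ.

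On day three, run the time course and replicates, looking for a digestion plateau, CVs below 15% and agreement between each protein's peptides.

For the real samples, spike near each endogenous level, because myosin and actin can dwarf other targets. Report fmol per µg protein, and include a pooled QC throughout.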